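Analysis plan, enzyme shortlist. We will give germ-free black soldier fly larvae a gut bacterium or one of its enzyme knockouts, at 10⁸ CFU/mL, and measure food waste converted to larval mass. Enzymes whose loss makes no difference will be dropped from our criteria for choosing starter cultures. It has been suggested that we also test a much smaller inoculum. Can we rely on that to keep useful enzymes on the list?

A heavy inoculum can conceal a mutant's defect. In *Aedes aegypti*, *E. coli* fatty acid degradation mutants match their parent at 10⁸ CFU/mL but yield fewer adults near 10³, even when growing and colonising normally. Whether soldier flies respond similarly, and at what dose, needs checking. We will first compare one apparently neutral knockout with its parent at both plate-verified doses, raising the lower if the parent fails, and count bacteria in waste and larvae. A deficit confined to the low dose, with normal counts, will add that dose throughout. We will drop an enzyme only when its low-dose confidence interval also excludes a meaningful loss.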